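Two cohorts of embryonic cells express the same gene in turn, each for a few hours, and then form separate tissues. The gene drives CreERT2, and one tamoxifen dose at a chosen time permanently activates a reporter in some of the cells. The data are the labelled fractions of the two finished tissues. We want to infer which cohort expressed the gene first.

Equating greater labelling with earlier expression can reverse the answer. In a simple, unvalidated model, the labelled fraction is F = 1 − exp(−k∫C(t)D(t)dt), where C is a cohort's Cre level, checkable by staining, D is active drug and k is constant. Because D persists across both cohorts, larger C can outweigh drug decline. With T, late coverage is roughly triple. Dosing a day before onset multiplies small D by small early C, giving sparse label. However, D is zero before dosing, so cohorts whose Cre has gone escape labelling. Therefore delay doses progressively and see which tissue loses label first, or choose a driver making late C zero.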